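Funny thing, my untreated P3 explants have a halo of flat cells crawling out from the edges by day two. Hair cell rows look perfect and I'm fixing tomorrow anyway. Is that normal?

Yes, that's normal. The halo is mostly fibroblast-like mesenchymal cells and other nonsensory cells migrating onto the substrate, and it usually means the explant has attached well. Serum encourages it. With orderly hair cell rows, there's no reason to change anything before you fix tomorrow.

Leave the outgrowth in place, since it helps anchor the tissue through the washes and scraping it can lift the whole explant. Add solutions gently down the side of the well and fix as usual, for example in 4% paraformaldehyde for 20 to 30 minutes at room temperature.

When you image, the flat cells will light up with phalloidin and DAPI, often with striking stress fibers, but should be negative for myosin VIIa. They sit right on the substrate, so focus up from them to find the hair bundles, and set your exposure on the hair cells themselves.

If you later culture for a week or so, spreading can begin to distort the rows, and lower serum or serum-free medium helps limit it. For this batch, just take a quick phase-contrast picture before fixing, as it makes a handy reference for what your healthy controls look like.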